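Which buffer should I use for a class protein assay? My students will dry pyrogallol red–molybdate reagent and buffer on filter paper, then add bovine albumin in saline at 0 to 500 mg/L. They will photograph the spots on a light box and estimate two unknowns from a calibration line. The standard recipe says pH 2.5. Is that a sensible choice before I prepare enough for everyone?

The colour in these spots comes from protein binding to the dried reagent, which changes how much light passes through to the camera. The buffer sets the pH for that binding, so it can affect both the steepness and the straightness of your line.

With some dyes, the customary pH gives away a lot of signal. For bovine albumin in saline on backlit filter paper, tetrabromophenol blue is two to three times steeper at pH 4 than at pH 3. Bromocresol green gains as much on going from pH 4 to pH 5.

Your reagent, though, is pyrogallol red–molybdate, and it gains no slope that way. Moving to pH 3 only widens the linear range, which you do not need with a top standard of 500 mg/L. At pH 4 the response becomes non-linear, which would spoil the students' straight-line estimates.

Make the whole batch at pH 2.5 as written, and have the students photograph their standards and unknowns together and fit the line as usual.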